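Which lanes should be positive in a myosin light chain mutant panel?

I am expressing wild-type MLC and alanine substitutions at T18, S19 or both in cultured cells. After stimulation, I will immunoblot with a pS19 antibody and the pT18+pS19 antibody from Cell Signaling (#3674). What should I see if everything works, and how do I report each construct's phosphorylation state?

The pS19 antibody should detect wild type and T18A, while #3674 should detect wild type and S19A. Neither should detect the double mutant.

S19A is the lane people misread. Kinases such as Rho-kinase can still modify its T18, and #3674 recognizes that product on a membrane. Going by the antibody's name would have you report two phosphates where there is one.

To assign states, count the phosphates directly:

1. Load resting and stimulated samples, including a vector control, on 10% gels with 30 μM Phos-tag and 60 μM MnCl2.
2. Before transfer, wash the gels in transfer buffer containing 2 mM EDTA for 30 minutes, then without EDTA for 15.
3. Probe parallel blots for total MLC and with each phospho-antibody. The bottom, middle and top bands have zero, one and two phosphates.
4. Confirm that the S19A signal sits in the middle.

Validate every mutant in the assay you will use, since #3674 can appear strictly di-phospho-specific on native lysates and by immunofluorescence. These expectations rest on one cell type, and the S19A band's strength may vary with your stimulus.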